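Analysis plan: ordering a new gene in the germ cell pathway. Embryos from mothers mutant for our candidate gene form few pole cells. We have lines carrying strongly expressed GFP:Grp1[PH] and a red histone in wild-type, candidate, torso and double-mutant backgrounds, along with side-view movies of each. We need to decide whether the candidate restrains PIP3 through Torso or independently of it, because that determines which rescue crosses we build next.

The pathway assignment depends on recognizing low PIP3. This sensor can stay enriched at the poles, and even spread, without Torso, possibly by binding other lipids. Side views could therefore make a suppressed double mutant look Torso-independent.

We will reimage embryos posterior end down at 60×, taking 20 µm stacks in 1 µm steps every 30 seconds. For each segmented bud, cytoplasm will be the eroded volume minus the nucleus. Membrane will be the dilated minus the eroded volume, keeping pixels above 105% of mean perinuclear cytoplasm. Raw membrane-to-cytoplasm ratios will be averaged within embryos.

We will plot the 300 seconds leading to cycle 10 metaphase and apply Mann–Whitney tests at metaphase. Earlier frames can miss Torso loss, since GCL already degrades Torso in normal buds.

The timing rests on limited evidence, so torso mutants must fall below true wild type before we interpret the double mutant. If the candidate alone raises the ratio and the double resembles torso, we will favor Torso dependence, provided a general membrane marker shows no matching changes.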